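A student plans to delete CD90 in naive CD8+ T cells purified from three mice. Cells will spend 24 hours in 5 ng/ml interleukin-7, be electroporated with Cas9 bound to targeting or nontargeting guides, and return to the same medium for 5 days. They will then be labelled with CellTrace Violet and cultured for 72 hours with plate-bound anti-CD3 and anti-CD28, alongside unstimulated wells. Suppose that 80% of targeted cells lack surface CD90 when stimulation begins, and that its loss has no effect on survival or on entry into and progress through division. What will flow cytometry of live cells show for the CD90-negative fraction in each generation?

CellTrace Violet roughly halves with each division, so each peak contains cells that have divided the same number of times since labelling. The CD90-negative fraction can differ between peaks if negative and positive cells survive or divide differently, or if cells change their CD90 status during the assay. Survival and division are equal here, and the deletion is inherited by both daughters. Five days also allows editing to finish and most existing protein to turn over, although a few edited cells with residual CD90 could still become negative as they divide.

One might wonder whether six days in interleukin-7 would activate the cells or make them divide before stimulation. At 5 ng/ml, it mainly keeps naive T cells alive and supports little division over this period. To change the prediction, it would have to affect CD90-negative and CD90-positive cells differently, yet they share the same well and the deletion is neutral. The dye is also added after the rest, so any earlier division is already included in the starting 80%. The unstimulated wells should show essentially one bright peak, which marks generation zero.

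Anti-CD3 and anti-CD28 should drive most cells through several divisions in 72 hours. The peaks will contain different numbers of cells, but each draws on the same mixture of four negative cells for every positive one. Nontargeting controls should show a similar division profile while remaining almost entirely CD90-positive.

**About 80% of live cells in the targeted cultures will be CD90-negative in every generation, including the undivided peak.** Apart from small differences between mice and sampling noise in sparse peaks, the fraction will be flat across divisions and will match that in the unstimulated targeted wells.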